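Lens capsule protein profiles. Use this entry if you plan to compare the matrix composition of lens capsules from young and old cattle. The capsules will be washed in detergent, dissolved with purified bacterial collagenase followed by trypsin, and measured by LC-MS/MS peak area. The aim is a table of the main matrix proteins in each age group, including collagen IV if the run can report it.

1. Carry the entire collagenase digest through reduction, alkylation and trypsin. Pouring off the supernatant throws away released collagen IV.
2. Centrifuge and inspect by microscopy to confirm that nothing remains undissolved, then desalt everything.
3. Search with trypsin specificity and expect to detect collagen IV. Writing it off because of the collagenase risks overlooking a major signal. In retinal vascular basement membranes treated this way, it stays among the leading proteins, although the search misses most helix fragments.
4. Divide its summed chain areas by the total for matrix proteins only, because cellular carryover varies.
5. Run pilot replicates to establish the share and chain ratios. Retinal values may not carry over to bovine capsules.
6. If your conclusion depends on collagen abundance, search one digest again with relaxed specificity and hydroxyproline, since the share may understate content. If it rises substantially, try the broader search or peptide standards for the non-collagenous NC1 domains.

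If the pilot signal is strong, prepare both age groups identically and compare them with the simple workflow.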